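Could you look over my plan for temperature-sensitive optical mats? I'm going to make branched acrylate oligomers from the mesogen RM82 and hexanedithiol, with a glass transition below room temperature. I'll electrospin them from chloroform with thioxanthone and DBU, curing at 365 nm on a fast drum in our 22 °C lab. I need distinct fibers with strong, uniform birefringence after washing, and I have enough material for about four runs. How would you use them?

Spend the first two on collector temperature. Soft liquid crystal acrylates cured during spinning can come out worse on an unheated drum, even though cool collection sounds like the way to preserve them. With the related mesogen RM257, infrared warming improves both fiber definition and alignment. That hasn't been established for RM82, so test it directly.

Make one solution and divide it. Spin one portion as planned. For the other, use an infrared lamp, with a drum surface near 50 °C as the first setting to try. Match the UV intensity, voltage, feed, distance, drum speed and collection time.

Wash the two mats in dichloromethane. Look for merged or flattened fibers by electron microscopy, then rotate each sample between crossed polarizers to judge alignment. Tidy fibers can still be poorly ordered inside, which would spoil your optical signal.

If warming does harm, use run three at a lower temperature. If neither mat is usable, use it to adjust initiator loading, UV or crosslink density. Otherwise, leave the lamp on and make your optical samples with both remaining runs.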